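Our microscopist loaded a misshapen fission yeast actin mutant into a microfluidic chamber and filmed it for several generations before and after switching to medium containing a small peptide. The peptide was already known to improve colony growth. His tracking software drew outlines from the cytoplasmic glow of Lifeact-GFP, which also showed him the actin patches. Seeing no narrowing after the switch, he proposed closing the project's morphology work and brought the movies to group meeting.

Following the same lineages controls for many things, but the reporter was present on both sides of the switch. Lifeact alters actin dynamics and can partly normalize a mutant's shape, so the peptide may have had little left to correct. Persistently scattered patches would not rule this out. The precedent is only a qualitative observation in one mutant, which makes masking something to test. The first three steps matter most.

1. Load the untagged mutant and trace outlines from transmitted light. Confirm that the peptide improves growth in the chamber, since a benefit on plates may not carry over. Finish with calcofluor, scoring width at the septum, septum curvature, septum number and brightness separately.

2. Run wild type and mutant, with and without Lifeact, through both peptide and mock switches. If the mock-treated mutant is more normal when tagged, the reporter suppresses the defect. Growth rates cannot establish this.

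3. For each independent run, calculate rescue as mock width minus peptide width, and masking as untagged rescue minus tagged rescue. Report mean masking ± t × SD/√n, using n runs and the 95% t value for n − 1 degrees of freedom. If baseline or response shifts, use untagged cells and view actin with phalloidin after fixation.

4. Delete an enzyme that degrades the peptide and measure growth over twofold dilutions. Needing more peptide points to breakdown products, while stronger rescue points to the intact molecule. No change is inconclusive because other enzymes may suffice.

5. Film this untagged double mutant at an effective dose, since slower breakdown may expose a shape response. Include a mock switch, as the deletion alone could help.

6. Supply the constituent amino acids and, separately, delete the importer. If the intact peptide acts inside cells, the amino acids should rescue poorly and importer loss should abolish rescue.

If clearly defective untagged cells grow better without changing shape, the reporter does not explain his negative result.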